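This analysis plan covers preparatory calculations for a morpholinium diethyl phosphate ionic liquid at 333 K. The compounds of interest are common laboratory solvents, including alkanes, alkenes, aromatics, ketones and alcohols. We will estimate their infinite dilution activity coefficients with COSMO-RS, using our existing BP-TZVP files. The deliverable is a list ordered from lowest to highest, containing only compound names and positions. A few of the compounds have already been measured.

We will first confirm what the output must support, which here is only an ordering. Absolute values would require choosing the level by family. For hydrocarbons in diethyl phosphates, BP-SVP-AM1 is nearest but low, and BP-TZVP is lower. BP-TZVPD-FINE inflates alkanes around tenfold, despite being best for alcohols, ketones and ethers. All three nevertheless rank diverse solutes well, so we will run BP-TZVP and sort the results. Because reports from different groups are mixed, we will verify that the measured compounds fall in the right order.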